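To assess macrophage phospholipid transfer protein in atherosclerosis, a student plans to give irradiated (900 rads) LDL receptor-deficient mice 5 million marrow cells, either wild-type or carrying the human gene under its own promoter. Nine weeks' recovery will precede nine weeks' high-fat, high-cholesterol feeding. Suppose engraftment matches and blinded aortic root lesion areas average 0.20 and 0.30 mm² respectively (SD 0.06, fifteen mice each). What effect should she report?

I'll start with what marrow transplantation relies on. It was established for genes acting in blood-derived cells, and it needs a host whose marrow can be replaced, enough time for macrophages to turn over, and a disease that donor marrow doesn't itself cure. These mice fit. A dose of 900 rads, 5 million cells and nine weeks' recovery are conventional, and donor LDL receptors do little to correct the hypercholesterolaemia, which depends on the liver. Both groups share the irradiation, and the human gene's own promoter is active in macrophages.

The method also assumes that donor cells in the lesion are leukocytes. Could marrow supply transgenic smooth muscle or endothelium? To explain an extra 0.10 mm², those cells would need to be plentiful or remarkably potent. Lesional smooth muscle and endothelium come overwhelmingly from the local vessel wall, and root lesions after nine weeks of feeding are dominated by macrophage foam cells. I can set that aside.

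Then I ask whether the product stays where it is made. This protein is secreted, so macrophages could act within the plaque or by raising plasma transfer activity and changing lipoproteins. Either route is a real effect of marrow-derived expression, so this limits claims about mechanism without altering the comparison. Plasma activity and a lipoprotein profile would help describe it.

The standard error of the difference is 0.06 × √(2/15), or about 0.022 mm², giving t of about 4.6 on 28 degrees of freedom.

She should report that expressing human phospholipid transfer protein in marrow-derived cells increased mean aortic root lesion area by 50%, from 0.20 to 0.30 mm². The difference is 0.10 mm² (95% confidence interval about 0.055 to 0.145, p < 0.001). This is a proatherogenic effect of added expression on top of the mouse protein, with macrophages the likeliest source.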